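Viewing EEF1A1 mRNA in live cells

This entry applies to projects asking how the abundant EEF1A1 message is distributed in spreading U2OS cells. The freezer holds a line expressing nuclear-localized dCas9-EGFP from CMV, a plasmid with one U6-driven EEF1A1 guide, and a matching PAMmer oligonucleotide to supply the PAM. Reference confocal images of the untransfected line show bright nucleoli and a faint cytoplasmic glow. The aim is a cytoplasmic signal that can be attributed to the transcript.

The pairing to notice is strong CMV expression with just one U6 cassette. Guide is likely to run short, leaving unloaded dCas9 in nucleoli and possibly no visible mRNA signal. The first three steps correct this imbalance.

1. Build a plasmid with six guide cassettes. Give each its own U6 promoter, EEF1A1 spacer, scaffold and Pol III terminator, so that each produces guide independently. Include CMV-mCherry with a polyadenylation signal to mark recipients.

2. Use Gibson assembly with unique linkers, because repeats are difficult to synthesize. Propagate in a recombination-deficient strain and verify the cassette count, because repeats can be lost. Save one-cassette and three-cassette versions.

3. Switch to Tet-On dCas9 where possible, since excess protein causes the cytoplasmic glow. Begin near 1 µg/mL doxycycline 12 hours before transfection, then titrate until cells without guide have visible nuclei and dark cytoplasm. Otherwise, use the CMV line with the new plasmid.

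4. Deliver the plasmid with the PAMmer and image about 24 hours later. Omitting the PAMmer gives incomplete relocation.

5. Score about 100 mCherry-positive cells per condition as (mean cytoplasmic intensity − background)/(mean nuclear intensity − background). Bound dCas9 leaves with the mRNA, so values should increase with cassette count and exceed copy-matched non-targeting controls. If nucleoli stay bright, address guide supply before changing the spacer.

6. Check colocalization with smFISH, because leaving the nucleus does not prove correct binding. A PAM-proximal mismatch should reduce labeling, while a distal one may not. Confirm that labeling leaves EEF1A1 RNA and protein levels unaltered.

7. Choose the working construct from your own comparison. The evidence rests largely on two abundant transcripts, and the shortage is inferred from where dCas9 sits. Six copies is not a proven optimum, and one has sufficed in other expression systems.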